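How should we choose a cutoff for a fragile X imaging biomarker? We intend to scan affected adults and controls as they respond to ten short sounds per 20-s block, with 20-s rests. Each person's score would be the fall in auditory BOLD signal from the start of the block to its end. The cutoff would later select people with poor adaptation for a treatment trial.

First check what your score would select for. In a linear model of this schedule, the dips following each sound pile up, so shallower dips give a smaller fall without any adaptation. I'd bet that feeds into some real group gaps, so look for it in fragile X.

Measure the onset peak, plateau and post-block dip separately. If the dips differ, my first try would be comparing plateaus in subgroups with similar dips. Only pursue an adaptation cutoff if onsets are comparable and either the dips are too or the gap outlasts matching.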